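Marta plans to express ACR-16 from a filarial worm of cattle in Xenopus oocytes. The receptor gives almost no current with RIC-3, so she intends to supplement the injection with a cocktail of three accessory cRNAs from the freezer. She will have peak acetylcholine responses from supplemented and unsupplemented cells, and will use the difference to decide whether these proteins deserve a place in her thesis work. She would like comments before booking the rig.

The plan needs a separate group for each candidate, because a failed cocktail cannot rule out its ingredients. Brugia malayi ACR-16 responds weakly when NRA-2 or EMC-6 joins RIC-3, yet pools containing those helpers give less current or none. Whether Marta's receptor behaves that way is not established, and the following layout lets her check.

She should divide one oocyte batch among receptor plus RIC-3, that baseline plus each candidate, and that baseline plus the cocktail. The candidates should include C. elegans NRA-2, which has the best support, along with EMC-6 and NRA-4. She can inject 12.5 ng of each cRNA in 50 nL and test every group with 100 µM acetylcholine on day two, alongside a related receptor known to work.

She should compare again on day three. Some weak relatives are still gaining current then, although she should not expect waiting to wake a silent receptor. The leading group needs confirming in a second batch, where matching total RNA with an unrelated cRNA will help separate interference from RNA load. If every test group is silent, she has learned nothing about pooling and should try pairs first.

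Should currents remain tiny or absent, she can swap in the intracellular loop of a well-expressing relative and screen again. In the Brugia receptor, the Ascaris suum loop permits detection with RIC-3 alone and raises current with NRA-2 severalfold, though very variably. Pools still reduce that current, so the single additions must stay. Any chimera pharmacology will be approximate, and she should look for shifts by comparing the reciprocal chimera with its well-expressing parent.

The cocktail deserves its group, since some receptors require several helpers together. My recommendation is to book the rig for the expanded design and carry the cocktail forward only if it does at least as well as the best individual helper.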